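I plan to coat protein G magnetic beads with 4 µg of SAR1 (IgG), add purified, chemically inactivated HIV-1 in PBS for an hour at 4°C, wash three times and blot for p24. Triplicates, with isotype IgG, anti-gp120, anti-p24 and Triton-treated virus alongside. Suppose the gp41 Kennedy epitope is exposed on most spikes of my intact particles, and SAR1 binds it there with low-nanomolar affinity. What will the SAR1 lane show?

I need the particles to stay both intact and attached. Protein G holds the antibody mainly by its Fc, leaving the binding sites available, and cold PBS preserves the envelope. Inactivation could modify an epitope, but binding to these particles is given. Detergent in the washes would release p24, so I'd keep to plain PBS, with anti-gp120 confirming recovery.

Could washing remove the virus? A single low-nanomolar bond can dissociate within minutes, but a densely coated bead can engage several spikes and rapidly rebind. Even with HIV's sparse spikes, losing nearly everything in three brief washes seems unlikely.

Elution also releases antibody, and 4 µg of IgG contains roughly 1.3 µg of light chain, running near 25 kDa. A secondary that recognises it could mimic p24. The isotype lane would expose this, and a directly labelled anti-p24 avoids it.

I expect a clear p24 band in the SAR1 lane, well above isotype and qualitatively like anti-gp120, because captured virions carry their capsid protein with them. Triton should largely abolish that band by separating gp41 from p24. Anti-p24 beads should recover little from intact virus and much more after lysis.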